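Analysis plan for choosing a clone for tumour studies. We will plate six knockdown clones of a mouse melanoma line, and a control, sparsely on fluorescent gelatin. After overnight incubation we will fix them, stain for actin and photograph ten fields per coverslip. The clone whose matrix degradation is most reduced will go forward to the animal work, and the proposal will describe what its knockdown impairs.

Clones will be ranked on two separate counts: underlying spots per degrading cell, and outside spots divided by cell-free area. A coverslip without cells will estimate false spots. In one mouse melanoma line, distant spots can change far more than underlying ones, so under-cell or pooled scores could misrank our clones. Distant spots might be footprints or the work of vesicle-borne protease, so any secretion claim will await live tracking on the same gelatin and protease tests on conditioned medium. We will choose using both counts and the percentage of degrading cells.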